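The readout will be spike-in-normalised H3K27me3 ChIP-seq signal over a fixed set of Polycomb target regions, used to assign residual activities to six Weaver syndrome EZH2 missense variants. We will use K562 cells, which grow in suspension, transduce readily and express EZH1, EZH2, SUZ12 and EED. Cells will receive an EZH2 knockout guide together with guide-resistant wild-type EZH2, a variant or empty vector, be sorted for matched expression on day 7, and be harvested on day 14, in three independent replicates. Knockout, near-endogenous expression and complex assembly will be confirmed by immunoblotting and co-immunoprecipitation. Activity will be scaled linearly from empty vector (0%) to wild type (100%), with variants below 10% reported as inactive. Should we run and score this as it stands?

The score depends on where the H3K27me3 present on day 14 came from. Some could predate the knockout, but K562 cells divide roughly daily, and even five doublings after EZH2 loss would dilute the old mark to about 3%. Spike-in normalisation preserves global differences, while sorting, immunoblotting and co-immunoprecipitation address unequal expression and failed assembly.

Newly deposited mark has two possible sources, the introduced EZH2 and endogenous EZH1. Although EZH1 is the weaker enzyme, its contribution is likely to be most evident at Polycomb targets, exactly where the signal is scored. Subtracting the empty-vector value removes that contribution only if it is the same in every arm.

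There is a specific reason to doubt this. With empty vector, EZH1 has SUZ12, EED and target sites to itself. An EZH2 variant that assembles normally can compete for all three, even if it methylates nothing. An inactive variant could therefore fall below empty vector, while a partly active one could merely replace the EZH1 activity it displaces. Confirming assembly does not exclude this, since assembly is what permits the competition.

The error could change the classification. Suppose wild type gives 100 units, empty vector 30 and catalytically dead EZH2 10. A variant giving 35 would score 7% and be called inactive, despite restoring 28% of the range above the dead enzyme. The actual displacement is unmeasured and may be small, but none of the planned controls establishes that, and replication would reproduce the bias.

I would therefore revise the plan before running it. Add a catalytically dead, assembly-competent EZH2 at matched expression and use it as 0%, keeping empty vector to reveal any displacement. Report the scores as restoration of target H3K27me3 in these cells, applying the 10% threshold on that scale.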